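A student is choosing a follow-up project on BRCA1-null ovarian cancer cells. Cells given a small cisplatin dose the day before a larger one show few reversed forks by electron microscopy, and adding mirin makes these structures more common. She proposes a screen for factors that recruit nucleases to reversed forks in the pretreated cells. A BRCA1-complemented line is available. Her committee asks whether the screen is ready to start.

**1. What does the screen assume, and has she shown it?**

It assumes that forks reverse and are then degraded, which remains unproven. Pretreatment can favor PRIMPOL repriming over reversal. Mirin suppresses the resulting detectable gaps and may redirect forks toward reversal, although redirection is still a hypothesis. Rescue can therefore occur with little degradation.

**2. What should she measure first?**

She needs independent evidence of degradation. She should label with IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. The challenge alone should produce roughly 30% shortening that mirin prevents. She should also score reversal and internal daughter-arm gaps without mirin in both lines, with and without pretreatment. Complemented cells protect reversed forks, so their counts reflect formation.

**3. Which outcome would change her project?**

Intact tracts after pretreatment, extra gaps and less reversal in complemented cells would favor studying repriming, starting with whether PRIMPOL depletion restores degradation. Fibers cannot exclude short resection, but only mirin-sensitive shortening would give her screen good support.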